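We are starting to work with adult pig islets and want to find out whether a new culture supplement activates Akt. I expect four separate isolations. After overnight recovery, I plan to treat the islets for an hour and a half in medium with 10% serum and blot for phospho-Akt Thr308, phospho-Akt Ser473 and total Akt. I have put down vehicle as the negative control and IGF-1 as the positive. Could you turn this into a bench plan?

Establish your positive control before you test the supplement. In non-diabetic human islets cultured with serum, IGF-1 alone can leave both Akt sites near baseline at 90 minutes, while IGF-1 plus the insulin sensitizer MSDC-0160 raises both. If that happened in your tissue, you might discard a sound blot. The cause is unknown, results differ between labs, and a finding in human islets may not hold for pig, so run the comparison yourself.

1. Recover the islets overnight at 37°C. A workable recipe for human islets is CMRL-1066 with 10% serum and 5.6 mM glucose, but check that it suits yours.
2. Place 150 islets per condition in 1 mL of serum-containing medium with 5 mM glucose. Leave out lithium, which blocks the Ser473 rise in 24-hour human islet cultures.
3. Treat for 90 minutes with vehicle, IGF-1, MSDC-0160 or both agents. This is the step that matters most. Pilot the doses and choose them by the rise at both Akt sites, rather than by a fall in phospho-S6.
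4. Sonicate in lysis buffer with phosphatase and protease inhibitors, then blot with antibodies that recognize pig Akt.
5. Divide each phospho-Akt signal by total Akt. Compare conditions within each isolation, and look for agreement across all four.
6. Confirm that pretreatment with LY294002 abolishes any rise, which shows that it depends on PI3K.
7. Also try a brief IGF-1 pulse after serum starvation, with its own vehicle control, to see whether the ligand works unaided under those conditions.

If IGF-1 alone reproducibly raises phospho-Akt in your assay medium, keep your original control. If neither it nor the combination does, check the ligand and the blot in cells known to respond before judging the supplement. If only the combination works, run it as the positive control beside every supplement sample.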